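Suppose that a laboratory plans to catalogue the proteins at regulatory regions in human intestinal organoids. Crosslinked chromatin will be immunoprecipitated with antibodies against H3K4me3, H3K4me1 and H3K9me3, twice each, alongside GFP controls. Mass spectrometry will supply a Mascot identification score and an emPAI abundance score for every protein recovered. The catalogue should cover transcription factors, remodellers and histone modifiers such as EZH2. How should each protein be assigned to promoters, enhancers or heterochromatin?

Assign each protein provisionally to its strongest mark, then examine its identity and its winning margin. Taking the top score alone gives a narrow lead the same standing as a large one. In mouse embryonic stem cells, this puts the Polycomb complex PRC2 at enhancers: its subunits score slightly higher with H3K4me1 than with H3K4me3, although ChIP-seq locates them at promoters. Whether organoids behave this way is unknown, so build the check into the analysis.

1. Average each protein's emPAI over the two independent ChIPs for each mark.
2. Require a Mascot score of at least 50 in one or more mark ChIPs.
3. Retain proteins whose best average is at least fivefold above each GFP control and threefold above at least one other mark. Remove cytoskeletal and cytoplasmic proteins. A protein can pass the threefold test against H3K9me3 while its two H3K4 scores are almost equal.
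4. Make provisional calls from the highest average: promoter for H3K4me3, enhancer for H3K4me1 and heterochromatin for H3K9me3.
5. Flag all Polycomb subunits by name, including EZH2, SUZ12, JARID2, MTF2 and members of PRC1. Calculate the H3K4me3/H3K4me1 ratio for every protein.
6. In each replicate, compare the PRC2 ratios with those of the promoter binder POLR2A and an established enhancer binder in this tissue. If the two references look alike, troubleshoot the pulldowns before continuing.
7. Keep a promoter call for PRC2 if it clearly favours H3K4me3. If it nearly ties or favours H3K4me1, take its location from ChIP-seq, and withhold the enhancer call if you cannot check. Several subunits agreeing with one another do not provide independent confirmation.

For the remaining proteins, judge what counts as a near tie by starting from the margins of any calls that conflict with available ChIP-seq. Enter clear winners in the catalogue as called, and enter near ties as ambiguous unless ChIP-seq resolves them.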